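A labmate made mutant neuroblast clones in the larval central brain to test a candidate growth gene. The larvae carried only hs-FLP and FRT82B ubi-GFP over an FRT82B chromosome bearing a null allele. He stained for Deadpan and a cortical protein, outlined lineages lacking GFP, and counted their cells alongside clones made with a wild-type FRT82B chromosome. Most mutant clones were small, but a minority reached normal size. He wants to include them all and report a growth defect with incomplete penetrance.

A hasty review might dismiss the full-sized clones as heterozygous impostors and subtract them, which would exaggerate the defect. That concern belongs to experiments in which loss of GAL80 repression marks the clone. Central brain neuroblasts can heritably silence an intact tub-GAL80, lighting up lineages that never recombined, and those experiments need independent genotyping and a background measurement.

These larvae carry no GAL80. Their GFP is driven directly by a ubiquitin promoter on the arm bearing the wild-type allele, so its loss is already a GAL4-independent readout of genotype. He can proceed with the ordinary analysis.

1. He should identify clones by absence of GFP in the neuroblast and its adjacent progeny, using neighboring lineages at the same depth as the reference. The counterstains confirm that the dark region contains intact cells.

2. He should compare mutant and control clones from larvae matched for heat shock, age, food, and temperature. Type I and type II lineages should be kept apart because their normal sizes differ.

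3. He should code the image files and count cells without knowing which cross they came from. Every clone meeting the marker criterion stays in, however healthy it looks.

4. He should plot both size distributions and report the difference, along with the fraction of mutant clones below a cutoff defined from controls. Bootstrapping over brains gives intervals that allow for several clones coming from one animal.

5. He should report the normal-sized minority as observed, with no correction for false clones. Persistence of protein made before recombination, redundancy, and natural variation among lineages are all reasonable candidates, although these counts cannot choose among them.

His proposed reading is appropriate. Provided the comparison with controls holds up, he can describe a growth defect that is incompletely penetrant at the stage examined.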